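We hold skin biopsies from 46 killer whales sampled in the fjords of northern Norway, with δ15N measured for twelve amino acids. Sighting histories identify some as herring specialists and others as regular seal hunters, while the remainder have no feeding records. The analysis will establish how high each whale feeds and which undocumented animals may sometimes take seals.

We will compute trophic position as 1 + (Pro − Phe − 3.1)/4.5, since proline gives plausible values in this tissue, whereas the standard glutamic acid equation runs about two levels low. Other laboratories' results are uneven, and species can be misordered, so documented feeders must first score near one plus their diet-weighted prey level. Otherwise we will set the estimates aside. Comparisons will stay within this population's skin. Occasional seal-eating will be sought by clustering multi-amino-acid profiles, labelled from documented feeders, because both trophic position and threonine can miss it.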